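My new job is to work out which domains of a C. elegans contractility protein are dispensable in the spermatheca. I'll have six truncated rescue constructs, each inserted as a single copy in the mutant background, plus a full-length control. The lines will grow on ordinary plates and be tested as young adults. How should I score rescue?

Counting occupied spermathecae in killed worms is tempting, but it tells me only whether embryos get through. If another force produces the same result, a missing function will seem unnecessary. I'm reminded of fly neurons whose axonal calcium looks healthy with spiking almost gone, probably sustained by slow depolarisations and local compensation.

My other force might be crawling. A partly active construct could then look fully rescuing, and I'd label a useful domain dispensable. That's only a suspicion for truncations, but at least one knockdown combines normal occupancy with mostly failed transits under immobilization.

I'll count to identify obvious failures, then film every apparently rescued line, immobilized on 5% agarose with 0.05 µm beads. I'll follow ten first ovulations each, treating transits unfinished at 30 minutes as failures. A domain is dispensable only if success and timing also match the full-length control.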